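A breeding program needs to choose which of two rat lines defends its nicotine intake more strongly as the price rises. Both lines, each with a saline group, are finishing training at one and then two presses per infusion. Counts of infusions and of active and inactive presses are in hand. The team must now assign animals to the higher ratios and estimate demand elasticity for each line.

A rat splitting P presses evenly between levers earns roughly P/(2R) infusions at ratio R. At small R, indiscriminate pressing can therefore supply ample nicotine, and preference may emerge only as R grows. Filtering on early preference thus estimates elasticity for fast discriminators alone and can inflate line differences in acquisition.

It follows that you should escalate every rat whose intake exceeds the upper 95% confidence limit of its line's concurrent saline mean. Include those subsequently reaching 2:1 active to inactive as late acquirers. This explanation remains unproven, so fit elasticity with and without them.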